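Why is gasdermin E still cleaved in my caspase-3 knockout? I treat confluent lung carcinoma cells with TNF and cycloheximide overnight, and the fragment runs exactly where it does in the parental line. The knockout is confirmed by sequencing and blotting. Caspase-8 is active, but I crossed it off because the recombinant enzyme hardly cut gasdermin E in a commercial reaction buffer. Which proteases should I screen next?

Put caspase-8 back on your list. Commercial buffers usually sit near pH 7.4, where it cuts gasdermin E weakly, but cleavage is markedly stronger at 6.5. It shares Asp270 with caspase-3, which would explain your identical band, and it appears to bypass caspase-3 in acidified cells. Your crowded, dying cultures could qualify.

Before screening, set a buffer containing 25 mM each of MES and HEPES, 100 mM NaCl, 0.1% CHAPS, 10% sucrose and 10 mM fresh DTT to pH 7.4, 7.0 and 6.5 at 37 °C. Try 2 µM substrate with and without 100 nM enzyme, comparing the fraction cleaved at 0, 30 and 120 minutes. At 6.5, either a caspase inhibitor or the D270A mutation should eliminate the product. Include a known caspase-8 substrate and a caspase-3 digest at both extremes.

The acid effect has little evidence behind it so far, so measure intracellular pH during your treatment and deplete caspase-8 in the knockout. Losing the band could also reflect lost downstream signaling, which is why you need the purified reaction at matching pH.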